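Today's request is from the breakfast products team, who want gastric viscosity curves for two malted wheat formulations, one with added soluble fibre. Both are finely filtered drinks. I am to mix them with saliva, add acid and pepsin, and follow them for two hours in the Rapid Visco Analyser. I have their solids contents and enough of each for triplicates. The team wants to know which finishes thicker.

Most people would reach for the ordinary smooth cup and standard paddle, and I think that is right here. I would hesitate if I were loading chewed bread or cereal, because a cohesive bolus can ride around on the paddle without dispersing. That is when thin baffles on the wall earn their place. These samples are filtered drinks, however, and will mix readily with the gastric fluid. With no lump to break, I have no reason to disturb the calibrated geometry.

I will match the two for solids and saliva addition, add gastric fluid with pepsin, and load about 25 ml at pH 3. Each will get three runs in shuffled order at 37 °C and 120 rpm, with readings every second for the full 120 minutes. Drinks can be thin, so I will use the first run to confirm that the signal is comfortably above instrument noise.

Then I can compare final apparent viscosities directly. A smooth trace is just what I should expect from a well-mixed liquid.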